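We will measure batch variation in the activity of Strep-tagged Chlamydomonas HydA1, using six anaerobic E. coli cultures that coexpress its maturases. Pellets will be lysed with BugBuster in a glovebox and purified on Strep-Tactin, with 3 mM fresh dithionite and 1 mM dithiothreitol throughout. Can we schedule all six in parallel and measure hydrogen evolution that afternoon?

The schedule rests on one shared chemical extraction, and a treatment that releases protein while disabling it would spoil every replicate together. Detergent lysis can do this to a four-subunit [FeFe]-hydrogenase, which purifies with hardly any activity.

That outcome requires an enzyme vulnerable to the procedure. HydA1, a single-subunit enzyme, is known to remain highly active after BugBuster, and these reductants suit both it and the resin. The schedule can stand.

1. Prepare the anaerobic buffers that morning, as drafted.
2. Lyse all six pellets together in BugBuster.
3. Purify each on its own column.
4. Assay that afternoon and report the spread in activity per milligram.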